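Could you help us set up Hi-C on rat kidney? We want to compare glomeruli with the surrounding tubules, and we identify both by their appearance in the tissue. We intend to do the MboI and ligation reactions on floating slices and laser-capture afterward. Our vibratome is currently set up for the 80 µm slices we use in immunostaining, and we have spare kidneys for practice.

Most people would keep those sturdy slices and use mild detergent, but MboI is likely to digest them poorly. Aim for about 10 µm. That figure comes from mouse liver, so confirm it in your spare kidneys.

1. Fix small blocks in 1% paraformaldehyde (4 h, 17°C) and quench with glycine. This is what lets thin slices survive.
2. Cut a series at 8–10, 20 and 40 µm in ice-cold PBS.
3. Lyse with 0.2% Tween-20 (20 min, on ice), then apply 1.2% SDS (1 h, 65°C) and 1% Triton X-100 (15 min, 37°C).
4. Digest with MboI (overnight, 37°C), fill in with biotin (2 h, 37°C) and ligate (8 h, 25°C).
5. Accept a thickness only if its DNA shifts down to a smear and returns to a crisp upper band after ligation. Don't screen with micrococcal nuclease, which passes slices too thick for MboI.

Then stain and capture at least 600 or so nuclear profiles for each pool, counting each profile as about half a cell.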